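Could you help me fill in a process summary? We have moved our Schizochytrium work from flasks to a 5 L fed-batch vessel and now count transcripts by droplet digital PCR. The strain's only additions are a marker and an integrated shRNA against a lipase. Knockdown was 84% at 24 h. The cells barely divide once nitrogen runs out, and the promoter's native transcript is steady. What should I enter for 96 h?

Your strain has no added RNA-dependent RNA polymerase, and Schizochytrium lacks its own. That may be why its silencing wanes during a run, and neither slow division nor a steady promoter guarantees protection. Entering 84% would probably overstate repression.

Supplying the polymerase regains around 20% at 96 h, which offers a tentative correction. Subtract 20 points or divide by 1.2, and enter "about 64–70%, estimated". The size of the drop is uncertain, so check whether losing 5–35 points would alter any process decision. If it would, assay strain and parent at 96 h.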